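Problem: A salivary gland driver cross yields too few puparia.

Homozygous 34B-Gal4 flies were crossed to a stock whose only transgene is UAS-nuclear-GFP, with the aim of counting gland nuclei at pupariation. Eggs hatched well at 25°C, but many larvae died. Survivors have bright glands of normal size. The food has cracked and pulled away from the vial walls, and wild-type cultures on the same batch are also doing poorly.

Remedy: Repeat the same cross on fresh food.

The driver becomes the main suspect when larvae die in an ablation cross. Combined with UAS-hid, 34B, AB1, C147 and T155 leave no larval survivors, probably because they also switch on cell death in essential tissues. That situation calls for GawB-derived hsp70-Gal4, kept below 30°C without heat shock, with moist yeast paste as food.

Here, however, Gal4 drives only nuclear GFP. Some expression of a harmless marker outside the glands would not explain the deaths, and it will not affect counts made within the glands. The struggling wild-type cultures and shrunken medium point to dehydration, so there is no reason to replace 34B.

Discard the dry batch, transfer the parents to newly prepared vials, and check the incubator's humidity. Move the parents every day or two to prevent crowding. Rear a wild-type vial alongside to confirm that the food supports normal development. Then collect white prepupae, dissect their glands and count the fluorescent nuclei as planned.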